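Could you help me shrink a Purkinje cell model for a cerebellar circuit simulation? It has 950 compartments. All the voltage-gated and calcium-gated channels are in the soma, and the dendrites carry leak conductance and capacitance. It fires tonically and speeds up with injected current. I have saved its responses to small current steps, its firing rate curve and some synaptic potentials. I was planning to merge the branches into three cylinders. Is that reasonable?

Yes, go ahead. Merging shortens a tree, which can remove a firing mode when the cell depends on separate spike generators in the soma and dendrites. Such models may need a long, thin, active compartment to restore the separation. Your dendrites have only leak and capacitance, so they cannot generate spikes, and the ordinary reduction is appropriate.

1. Leave the soma and its channels as they are.

2. Sort the branches into proximal, middle and distal groups by path distance from the soma.

3. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the branch radii and lengths. Connect the cylinders in order, keeping your axial resistivity.

4. Divide the original dendritic area by the new dendritic area. Multiply dendritic specific capacitance and leak density by this ratio, preserving any spine correction already present. This maintains total capacitance and leak, and leaves the membrane time constant unchanged.

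5. Repeat your small current steps and compare input resistance and charging curves. If they differ substantially, check the area calculation first and then reconsider the group boundaries.

6. Repeat the firing rate curve over the range of drive that the circuit will supply. Compare spike shape as well, because the proximal cylinder draws current from the soma during each spike.

7. Place each synapse on the cylinder representing its original branch, and compare the size and timing of somatic synaptic potentials with your saved ones. Three cylinders only approximate the filtering of distal inputs, so you may need to adjust weights or use a few more compartments.

Once these agree closely enough for your circuit question, the model is ready to use.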